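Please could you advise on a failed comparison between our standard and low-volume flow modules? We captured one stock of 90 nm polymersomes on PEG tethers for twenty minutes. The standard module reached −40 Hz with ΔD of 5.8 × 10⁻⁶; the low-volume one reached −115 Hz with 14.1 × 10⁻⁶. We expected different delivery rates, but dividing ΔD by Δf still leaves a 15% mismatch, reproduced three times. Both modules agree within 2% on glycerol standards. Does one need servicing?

Neither module is likely to need servicing. The glycerol agreement shows that both measure properly, and your mismatch is most likely a coverage effect. For tethered particles, −Δf is proportional to coverage, but ΔD grows roughly as coverage^0.85 because they interact hydrodynamically. ΔD/−Δf therefore falls with loading, and the quantity to compare is a = ΔD/|Δf|^0.85. With ΔD in units of 10⁻⁶, your modules give 0.252 and 0.250, agreeing to about 1%.

You can check this with the data you already have:

- Find where each low-volume run passed −40 Hz, using the same overtone. If ΔD was near 5.8 × 10⁻⁶, the modules agree.
- Plot log ΔD against log |Δf| for all the runs, zeroing just before capture and discarding the noisy first few hertz. They should follow one line with a slope near 0.85, with the low-volume runs travelling further along it.
- If so, report a for the polymersomes, with the exponent, units, overtone and fitted range. Don't extrapolate the ratio to zero frequency shift, since it keeps rising at low coverage and the intercept depends on the range fitted.

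For future comparisons, stop capture at a common shift, such as −40 Hz, instead of a fixed time. Diluting the stock about threefold for the low-volume module should make that easier to catch.

If the curves differ even at matched loading, swap sensors between modules using a single PEG coating batch, since tether density affects the ratio. Then pause the flow briefly to see whether higher shear in the smaller chamber contributes.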